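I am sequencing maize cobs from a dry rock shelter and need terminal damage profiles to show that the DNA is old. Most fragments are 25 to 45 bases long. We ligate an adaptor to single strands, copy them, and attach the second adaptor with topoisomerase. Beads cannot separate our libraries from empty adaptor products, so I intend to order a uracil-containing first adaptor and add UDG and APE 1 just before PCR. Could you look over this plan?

Change the order to a short, HPLC-purified, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic analogue, in place of the uracil near its 5′ end. Leave out both enzymes.

UDG would also attack deaminated cytosines in your maize DNA. Copying first does not secure them, because topoisomerase joins the second adaptor to the original strand, and the copy is completed only after digestion. You could lose the 3′ C-to-T rise while 5′ damage, yield and mapping rate look normal.

Ligate the new adaptor, copy with Taq, attach the second adaptor and purify. Hold the PCR mix at 72°C for five minutes to fill the nick before denaturing, then amplify with a uracil-tolerant polymerase.

Include a blank to confirm that dimers stay suppressed without APE 1. Also run an input dilution series, since dSpacer works less well than digestion when DNA is very scarce.

The evidence for this damage loss is limited, so sequence a little from one cob before committing the others. Plot each end separately and look for C-to-T rising at both.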